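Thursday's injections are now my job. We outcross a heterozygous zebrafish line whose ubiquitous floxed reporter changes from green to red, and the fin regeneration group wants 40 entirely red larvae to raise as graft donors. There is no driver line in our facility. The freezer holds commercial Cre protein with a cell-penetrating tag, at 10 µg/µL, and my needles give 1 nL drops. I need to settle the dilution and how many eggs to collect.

My hand wants to make up 100 pg per drop, as I would for a transcript. But a transcript keeps producing enzyme, and with TAT-Cre the embryo only ever has what I put in. That is the likely reason such a dose does nothing visible. I need about 1 ng, which at 1 nL is 1 µg/µL, so I will dilute 2 µL of stock with 18 µL of ultrapure water, on ice, on Thursday morning.

Going low to be gentle would cost me the donors, since half that amount mostly makes mosaics. Going up to 2 ng is the better error. At 10 ng I would expect to lose about half.

About two in three carriers should be healthy and completely red. Allowing two carriers per donor makes 80, and the outcross doubles that to 160 eggs, each injected into the single cell.

At four days I will reject anything retaining green and compare health with uninjected and mock-injected siblings. My lot is untested, so widespread mosaicism in healthy fish means doubling next time.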